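A cartridge filter rated at 20 µm can remove a third or more of the 1 µm cells in seawater, probably by trapping them among its fibres. Oceanographers install it to stop larger plankton, and unwittingly discard their quarry too. Any step that removes unwanted bulk can take along whatever lodges in it.

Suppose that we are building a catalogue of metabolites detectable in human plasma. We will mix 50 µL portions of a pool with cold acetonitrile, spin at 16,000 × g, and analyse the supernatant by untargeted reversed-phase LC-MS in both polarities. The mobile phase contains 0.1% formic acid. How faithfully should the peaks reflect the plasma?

Here too, bulk material is thrown away unexamined, and anything clinging to it will be underrepresented. The protein pellet corresponds to the cartridge, and hydrophobic metabolites on carrier proteins are probably the trapped cells. Expect weakened, variable peaks, which could make abundant compounds look minor. A coarser filter rescues the cells, but the protein must still go, so our remedy has to act beforehand.

Experience supplies that remedy: bringing plasma to 1% (v/v) formic acid before precipitation raises signal in both polarities and improves reproducibility, mainly in positive mode. Add 5.6 µL of 10% aqueous acid to each portion, vortex for 30 seconds, then add 220 µL of cold acetonitrile, chill and spin. Lower concentrations fall short, and acid in the finished extract or mobile phase does not restore the signal.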